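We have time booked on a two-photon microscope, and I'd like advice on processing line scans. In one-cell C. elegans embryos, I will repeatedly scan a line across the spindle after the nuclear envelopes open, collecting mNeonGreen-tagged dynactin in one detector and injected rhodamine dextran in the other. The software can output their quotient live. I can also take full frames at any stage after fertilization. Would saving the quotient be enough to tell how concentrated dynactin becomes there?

Save the raw channels. In these embryos, dextran itself builds up around the spindle after envelope breakdown, so the quotient understates enrichment on any microscope.

Take full frames before the egg and sperm nuclei grow, using matching settings. Correct for background and bleaching, then divide spindle mNeonGreen by that early embryo intensity. Scan embryos expressing free mNeonGreen too, and compare spindle-to-cytoplasm ratios separately.

A live quotient needs a tracer that settles near one alongside free fluorescent protein. Polyethylene glycol is the first candidate, though it could fail that test. For this session, use the early frames.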